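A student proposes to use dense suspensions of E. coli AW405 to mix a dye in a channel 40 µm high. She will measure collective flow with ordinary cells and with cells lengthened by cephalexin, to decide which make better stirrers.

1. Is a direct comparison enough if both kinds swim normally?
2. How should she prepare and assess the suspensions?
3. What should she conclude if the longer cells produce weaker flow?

1. Most people would confirm swimming and then compare the two cultures directly. That falls short because motile suspensions can still contain clumps. Hands-on work with strain W3110 shows that cephalexin can raise clumping sharply, confusing stickiness with length. She needs to find out whether AW405 does this too.

2. She should use identical washes, match both samples at her greatest volume fraction, and count clusters that stay joined under the microscope throughout the mixing period. If neither clumps, she keeps AW405. If either does and her strain carries flu, she should try deleting this Antigen 43 gene for both lengths, then recheck dispersal and swimming. That approach has been useful in W3110 but is unproven here. For remaining clumps, she can try removing debris or elongating without antibiotic.

3. Weaker flow need not signal failure. In W3110 Δflu, doubling length weakens collective motion at heights of 30 to 50 µm, though not at 8 µm. Her strain needs its own measurement. If her samples are dispersed and matched in volume fraction, she should accept the result and choose the shorter cells.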